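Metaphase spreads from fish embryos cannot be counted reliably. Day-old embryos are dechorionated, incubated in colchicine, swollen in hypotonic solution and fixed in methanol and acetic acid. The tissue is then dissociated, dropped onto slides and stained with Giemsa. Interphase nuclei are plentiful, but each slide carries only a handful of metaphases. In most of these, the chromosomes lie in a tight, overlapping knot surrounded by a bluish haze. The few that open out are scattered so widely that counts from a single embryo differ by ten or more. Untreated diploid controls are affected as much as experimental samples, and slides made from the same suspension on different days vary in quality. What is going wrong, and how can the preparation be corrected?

The likeliest fault is inadequate hypotonic swelling, compounded by uncontrolled drying. The blue haze is cytoplasm trapping the chromosomes, while variation from one suspension points to slide making. Scarce metaphases suggest weak colchicine arrest too.

1. Improve swelling and clearing. Puncture and remove the yolk in 1.1% sodium citrate, comparing 10, 20 and 30 minutes of swelling. Fix in three changes of fresh, cold 3:1 methanol and acetic acid, then dissociate for about a minute in 50% acetic acid.
2. Control spreading. Drop from only 1–2 cm onto clean slides, since rough handling ruptures cells and loses chromosomes. Start with slides at 45–50°C for acetic acid suspensions, or room temperature and about 50% humidity for cells in fixative. Slow the drying if knots persist, and speed it up if chromosomes scatter.
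3. Strengthen the arrest. For zebrafish, try fresh colchicine at 4 mg/ml for 90 minutes at 28.5°C in the dark. Much longer exposure overcondenses chromosomes.

Optimize on diploid controls, checking a test slide by phase contrast before dropping the rest. Haze under every drying condition implicates swelling or fixation. Count about 20 intact, rounded spreads per embryo and take the mode, which is 50 in diploid zebrafish.

If you only need ploidy, flow cytometry against a diploid standard is a good fallback.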